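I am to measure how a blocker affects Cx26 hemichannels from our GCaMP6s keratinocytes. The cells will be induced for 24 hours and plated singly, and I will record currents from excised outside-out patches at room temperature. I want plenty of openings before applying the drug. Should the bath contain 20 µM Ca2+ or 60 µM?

Gap junctions are the obvious worry, but single cells have no neighbours to couple to.

The choice does resemble one where encouraging a channel to open costs the downstream response used to detect it. In add-back imaging of these cells, starting at 20 µM can remove the delayed Ca2+ wave that makes up most of the signal, perhaps by draining internal stores. For that to hurt me, the cell's own response would have to contribute to my measurement.

An excised patch has left the cell behind. The electrode reports current through the channels, and there is no wave to lose. I can therefore choose on gating grounds, and will use 20 µM, recording before, during and after the blocker as usual.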